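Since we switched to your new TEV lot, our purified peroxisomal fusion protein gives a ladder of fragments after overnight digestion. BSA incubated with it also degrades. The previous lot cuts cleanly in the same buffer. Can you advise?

The likeliest explanation is a contaminating protease in the new lot. TEV is highly sequence specific and should leave BSA intact, and the clean result with your previous lot argues against your buffer or fusion protein. Please stop using the new lot and send us both lot numbers, your digestion conditions and a gel image with a request for replacement from a different lot. Keep the suspect tube in case it is needed for testing.

The other possibility is that this particular tube became contaminated after opening. To distinguish the two, incubate about 5 micrograms of BSA with buffer alone, the old lot, the opened new tube and, if you have one, an unopened tube of the new lot. Use your usual enzyme amount and temperature, and run samples taken at two hours and overnight on SDS-PAGE. Degradation with both new tubes points to the lot, whereas degradation with only the opened one means a fresh tube should solve it. You needn't wait for this result to contact us.

In the meantime, use the previous lot if you have any left. You can often stretch it to about 1:100 enzyme to substrate by weight, overnight at 4 °C, extending the incubation if cleavage is incomplete.

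If you must proceed with the new lot, try a small digest with 1 mM PMSF or AEBSF, 1 mM EDTA and 1 micromolar pepstatin A, which TEV tolerates. Keep it cold and stop at the earliest time that gives adequate cleavage. Omit EDTA if your protein needs a metal, and remove it before a nickel column. Avoid thiol-reactive inhibitors such as iodoacetamide and NEM, which inactivate TEV. Purify the product promptly, ideally including size exclusion, since the contaminant may pass through nickel resin with your protein.

I would restart from undigested fusion protein, because even apparently full-length material recovered from the affected digest may have clipped ends.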